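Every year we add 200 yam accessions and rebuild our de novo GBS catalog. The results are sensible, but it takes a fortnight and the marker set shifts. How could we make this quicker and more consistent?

Stop rebuilding annually. Freeze a reference and marker list, and process only the new accessions against them.

1. Choose the reference. I'd use a published genome if it suits your species, as both Dioscorea rotundata and D. alata have chromosome-level assemblies. Try 20 diverse accessions, looking for roughly 80% mapping or better. Otherwise, export your current catalog's consensus sequences as a fixed FASTA.

2. Align all existing accessions once with BWA-MEM and keep the BAMs.

3. Define a core panel of biallelic SNPs with at least 80% call rate, good replicate agreement and no excess depth.

4. Each year, align the new 200 as parallel jobs, genotype those exact sites and alleles with bcftools, and merge. Output homozygous reference calls too, so they aren't confused with missing data. This should take a day or two. For polyploid accessions, use GATK with the appropriate ploidy, or polyRAD.

5. Keep the enzymes, size selection and trimming constant, and repeat five to ten control accessions in every batch.

A fixed panel misses variants unique to new material, so repeat discovery every three to five years, or when you add a new species, keeping the old marker IDs. Before switching, run last year's data through the new pipeline and confirm that it recovers the same clusters and duplicate clones.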